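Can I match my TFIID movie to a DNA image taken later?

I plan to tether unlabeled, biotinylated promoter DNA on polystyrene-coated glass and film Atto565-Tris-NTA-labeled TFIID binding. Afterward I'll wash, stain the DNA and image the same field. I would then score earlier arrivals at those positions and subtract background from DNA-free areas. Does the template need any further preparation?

No. Extra preparation matters when a mapping dye is on the DNA during binding and can attract the protein, as Atto633 appears to with TFIID labeled like yours. Then you would cut the dye off at a restriction site in the primer before adding protein.

Your DNA is unlabeled throughout the movie, so there is nothing to remove, and a stain added later cannot have caused earlier arrivals. Align the stained image with the movie, correct for drift, count arrivals at the DNA positions and subtract the surface background, just as you proposed.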